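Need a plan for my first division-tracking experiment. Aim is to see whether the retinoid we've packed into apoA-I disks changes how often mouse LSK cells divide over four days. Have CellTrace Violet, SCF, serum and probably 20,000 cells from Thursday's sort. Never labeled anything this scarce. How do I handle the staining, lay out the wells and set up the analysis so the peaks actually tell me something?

Label all the cells in one tube, then split them, since washes are where you'll lose most. Pellet in a low-binding tube at 400 g for five minutes, resuspend in 100 µL protein-free PBS and add 100 µL of 2x dye for 2 µM final. Incubate for 15 minutes at 37°C, quench with 1 mL of medium containing 10% serum for five minutes, and spin once. Rehearse on spare marrow before Thursday to check toxicity, and avoid violet-channel sort antibodies.

Expect to recover about half. Plate 700 cells per round-bottom well in 200 µL with 10% serum and 50 to 100 ng/mL SCF. Run triplicates of buffer, empty disks and retinoid disks, matching lipid and apoA-I. Disks alone can increase LSK growth in serum and SCF, which could mimic a retinoid boost or hide a slowdown. Fill the edge wells with PBS and dim the lights for the retinoid.

Read one extra well at 16 to 20 hours to locate the undivided peak, and another on day two to help number the generations. Use unlabeled cultured cells for autofluorescence.

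On day four, add a far-red viability dye and counting beads, and acquire whole wells slowly on unchanged settings. Fit live singlets with generation zero fixed, then compare division index and percent divided against empty disks. Compare empty disks with buffer to see whether the carrier itself changes division in your conditions. If peaks smear, compare median dye intensity, and next time label before sorting and collect a narrow brightness band.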